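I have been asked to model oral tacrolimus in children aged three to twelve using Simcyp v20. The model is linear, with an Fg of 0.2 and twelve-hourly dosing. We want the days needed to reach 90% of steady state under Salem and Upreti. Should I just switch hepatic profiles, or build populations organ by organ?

This resembles cases where an imposed component contaminates the answer. Scattering fits to oil-water mixtures, for instance, can overstate interfacial area, probably because they omit a surfactant layer.

Here, Salem arrives with a maturing gut and Upreti with no intestinal ontogeny. Too little gut activity can inflate AUC and discredit a reasonable liver curve. Reports are mixed, so anyone predicting concentrations should check that.

To mislead me, however, the gut setting must affect my endpoint. In a linear model, gut first pass multiplies every concentration by the same factor, including the plateau. It cancels when I express concentration as a percentage of that plateau, even if AUC is wrong twofold.

I will therefore switch the hepatic profile and keep the defaults. For each run, I will divide successive troughs by the steady-state trough and report when the ratio reaches 0.9.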